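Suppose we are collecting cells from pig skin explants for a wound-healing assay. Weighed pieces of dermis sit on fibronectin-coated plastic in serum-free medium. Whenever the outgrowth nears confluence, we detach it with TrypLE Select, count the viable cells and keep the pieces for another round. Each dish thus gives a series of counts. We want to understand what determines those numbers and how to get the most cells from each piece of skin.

Start with what a cell must do to be counted. It must leave the tissue, attach and stay on the dish, where it may divide. As a rough model, write N = E × A × G, where N is the harvest, E is the number emerging, A is the fraction that stays attached, and G accounts for growth and recovery.

The ratio of two harvests is then N₂/N₁ = (E₂/E₁) × (A₂/A₁) × (G₂/G₁). Reading a low ratio as spent tissue assumes that A has stayed constant. Yet the first cells met a fresh coating, while their successors meet one exposed to a protease. Serum would replenish attachment proteins, but defined medium may not. If the enzyme removes fibronectin, A can fall sharply and pull N down even though E is unchanged. Rinsing cannot raise A again. We must supply the missing protein, and because every harvest repeats the exposure, we must supply it every time.

That reasoning gives the following cycle.

1. Draw off the medium and wash with calcium- and magnesium-free saline.
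2. Lift the outgrowth in 1× TrypLE Select at 37°C, stopping by roughly seven or eight minutes.
3. Dilute and recover the suspension, then rinse the dish carefully so the pieces remain anchored.
4. Restore the surface by bathing plastic and tissue in 10 µg/mL fibronectin in saline for 30 minutes, starting with 5 mL per 100 mm dish at 37°C. The alternative is 10 µg/mL in the next feed.
5. Change to complete serum-free medium and resume incubation.
6. Confirm that cells spread outward, and repeat near confluence. Clumping or retreat into the tissue implicates A before E.

The model does not predict the size of the benefit. Coating loss is inferred from limited experience with heart explants and may depend on the setup, so skin needs its own test. Divide tissue from several pigs by weight among refeeding alone, recoating and supplemented medium, then compare N₂/N₁ and viable cells per milligram.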